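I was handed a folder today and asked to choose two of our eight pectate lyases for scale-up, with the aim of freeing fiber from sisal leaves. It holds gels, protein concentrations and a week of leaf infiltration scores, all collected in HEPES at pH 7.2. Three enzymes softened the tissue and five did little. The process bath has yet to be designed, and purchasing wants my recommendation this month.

My choice depends on whether those five are really weak. All I know is that they are weak at pH 7.2. An excellent acid or alkaline lyase could look just like that, and we could still design the bath around it.

So I need activity profiles before I drop anything. I will follow polygalacturonate cleavage at 235 nm, with calcium, from pH 3.8 to 10, overlapping the buffers so I can distinguish buffer effects from pH effects. Each protein then gets dialyzed at its peak, or the nearest pH where it stays stable. I will leave out phosphate to keep calcium dissolved.

After spinning and reassaying, I will redo the leaves at 0.3 mg/mL with matched calcium. Harsh buffer could fake a winner, so each patch needs its own dialysate next door, plus an inactivated enzyme control. I will include HEPES again too, since there is little direct evidence on how far rankings move.

My shortlist will state each enzyme's pH. If engineering fixes the bath pH, I must compare candidates on sisal at that value before we order.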